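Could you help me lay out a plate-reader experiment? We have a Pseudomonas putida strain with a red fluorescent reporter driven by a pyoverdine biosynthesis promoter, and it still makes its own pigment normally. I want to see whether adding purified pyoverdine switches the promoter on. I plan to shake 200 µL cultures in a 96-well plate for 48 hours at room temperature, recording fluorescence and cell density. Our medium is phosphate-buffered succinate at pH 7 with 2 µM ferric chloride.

The most important change is to supply the iron as fresh ferrous sulfate. With your present recipe, untreated cells are likely to be iron-limited, with the promoter already on. Added pyoverdine delivers iron and may lower the signal even though it can induce synthesis. Ferrous sulfate at 2 µM can hold synthesis down for two days despite aeration, without any synthetic chelator, which leaves room to see an increase.

1. Make the medium without iron in acid-washed glassware, and dispense 176 µL per well.
2. Add 10 µL of water or of 20, 60 or 200 µM pyoverdine. The final doses will be 0, 1, 3 and 10 µM. The pigment must go in ahead of the iron so that it can bind the metal before it precipitates.
3. Only now dissolve 27.8 mg FeSO₄·7H₂O in 100 mL water. Pass it through a 0.2 µm filter, dilute tenfold, and immediately add 4 µL per well.
4. Build a matching series with 2 µM ferric chloride. Include cell-free blanks and undosed wells with just 1 µM ferrous sulfate.
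5. Add 10 µL of dilute, washed cells, or medium for the blanks. Use at least three wells per condition, limit evaporation, and start shaking.
6. Divide blank-corrected red fluorescence by blank-corrected density, and compare each dose with the untreated wells containing the same salt.

Look at the untreated ferrous wells first. They should grow while staying dim. The salt difference rests on one strain in one medium, and your plates may behave differently, so find the lowest repressing iron concentration if they light up.

If 1 µM pyoverdine activates the reporter while 1 µM iron alone keeps it off, simple iron sequestration is an unlikely explanation, because binding is one-to-one. That would be consistent with receptor signaling, although it would not prove it.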